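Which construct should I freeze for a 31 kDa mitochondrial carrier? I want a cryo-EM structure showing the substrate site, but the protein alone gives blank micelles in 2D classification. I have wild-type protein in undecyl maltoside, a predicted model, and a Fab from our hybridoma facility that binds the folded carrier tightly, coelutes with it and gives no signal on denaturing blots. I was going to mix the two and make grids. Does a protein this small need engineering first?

You already have a Fab that recognizes your folded, unmodified carrier, and that settles the choice. Go ahead with your plan.

Engineering becomes necessary when a small membrane protein has no binder. People then fuse in BRIL, whose junctions may bend and smear the target, and it can be better to graft in a loop that a relative's nanobody recognizes and enlarge that nanobody with NabFab. Your sample has no fusion junction and needs no borrowed epitope. The Fab supplies about 50 kDa directly, and its failure on blots suggests a conformational epitope, which is encouraging for rigidity. A graft would only cost time and replace native structure.

Mix the carrier with a modest molar excess of Fab, isolate the complex by size exclusion, and freeze the peak. Collect a pilot set and look for detail in the transmembrane helices, since a crisp Fab alone proves little. If the Fab's elbow moves, mask out its constant domains during local refinement. Also measure transport with the Fab present, because it may favor one state.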